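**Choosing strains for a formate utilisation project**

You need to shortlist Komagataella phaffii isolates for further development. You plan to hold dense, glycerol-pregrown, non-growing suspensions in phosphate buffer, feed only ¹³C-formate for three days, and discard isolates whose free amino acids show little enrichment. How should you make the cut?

**Problem:** That screen risks discarding isolates that do assimilate formate. In such suspensions, free-metabolite enrichment builds and then recedes despite refeeding, leaving less at 72 hours than at 24. Methionine stays enriched, so it cannot vouch for a late sample.

**Action:** Move the harvest to 24 hours. Feed every isolate identically, include replicates and unlabelled controls, and score serine, glycine and aspartate above background. Retest any isolate rejected on a three-day sample, and draw up the shortlist from the one-day values.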